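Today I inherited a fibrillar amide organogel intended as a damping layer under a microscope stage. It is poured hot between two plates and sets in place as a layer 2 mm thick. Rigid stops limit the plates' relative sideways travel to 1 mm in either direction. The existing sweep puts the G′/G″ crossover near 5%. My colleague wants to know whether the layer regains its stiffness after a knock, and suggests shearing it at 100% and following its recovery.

The first thing to settle is the largest strain the layer will meet. Travel divided by thickness is 1 mm over 2 mm, or 50%, so a test at 100% covers it with room to spare.

I would distrust that test for something spread into a film. Spreading imposes several hundred percent or more, and a fibrillar gel that heals after mild yielding can fail to rebuild after such treatment. G″ rising above G′ would not prove that I had destroyed the network, and I would need to go to about 700%. This gel, however, forms where it is used, and the stops cap its deformation. My colleague's suggestion is right.

1. I'll check the sweep at 1 Hz and pick a probe strain well inside the linear region, probably between 0.01% and 0.1%.
2. I'll set a fresh sample on the rheometer from the hot solution, bring it to the working temperature, and wait for a steady modulus. That value is G′₀.
3. I'll apply 100% strain for 10 minutes and confirm that G″ exceeds G′, since a hard knock would also take the layer past its crossover.
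4. I'll return to the probe strain for 50 minutes. If the modulus has not levelled off, I'll allow longer in every run.
5. I'll complete four identical cycles, calculating 100 × recovered G′ / G′₀ after each. Keeping the original denominator will reveal any gradual weakening.
6. I'll look at the rim for fracture or lost material. Should recovery be poor, I'll repeat with roughened plates and add lower strains, including 50%.

My report will give the recovery alongside the strain, frequency and timings, and will state that it applies to a layer cast in place with this restricted travel.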